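A covering can make a sensitive target appear insensitive. Hepatitis E virus that lacks its usual membrane-wrapping protein is easily assumed to be bare, yet some cells still release it wrapped. Antibodies cannot reach its shell, so positive sera seem negative. Comparing detergent-stripped and untreated virus exposes the error.

**Practice problem**

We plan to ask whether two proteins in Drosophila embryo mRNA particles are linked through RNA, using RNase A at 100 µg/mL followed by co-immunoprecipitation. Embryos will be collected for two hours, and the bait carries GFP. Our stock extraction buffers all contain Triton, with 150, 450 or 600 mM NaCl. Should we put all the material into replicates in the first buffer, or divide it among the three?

Again, a reagent must reach something inside a particle.

| Role | Virus test | Embryo test |
|---|---|---|
| Agent | Antibody | RNase A |
| Target | Shell | Linking RNA |
| Covering | Membrane | Possibly packed protein |
| False reading | No antibodies | No RNA dependence |

The coverings differ, so detergent is no assurance here. Some cultured-cell particles resist this RNase dose in Triton at 150 mM NaCl, and high salt probably loosens them. Embryo particles may behave similarly, so use all three buffers, digesting in each alongside an enzyme-free control. A protected bridge should show RNase-dependent loss only in the saltier buffers. If the control also loses the partner, test an intermediate concentration.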